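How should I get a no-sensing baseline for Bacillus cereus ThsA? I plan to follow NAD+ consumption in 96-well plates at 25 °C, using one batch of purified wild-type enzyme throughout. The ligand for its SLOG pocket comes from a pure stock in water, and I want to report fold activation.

Best answer: A baseline without sensing can be treacherous when it is made by editing the protein, since the edited part may have other duties. Trimming a 14-3-3 binding motif, for example, impairs its phosphorylation as well as its binding. ThsA's SLOG domain seems also to keep the NADase in check, and pocket mutants can become active enough to kill leaves, so they need comparing with unstimulated wild type.

All of that requires an altered protein. Your wells contain the same wild-type enzyme, and you decide which receive the signal. Just add an equal volume of water in place of ligand, subtract the usual no-enzyme blank, and divide the stimulated initial rate by the unstimulated one.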